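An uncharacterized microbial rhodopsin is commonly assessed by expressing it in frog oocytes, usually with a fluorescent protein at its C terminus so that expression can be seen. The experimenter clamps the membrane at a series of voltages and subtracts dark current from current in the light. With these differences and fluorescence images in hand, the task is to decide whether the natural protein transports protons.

Before accepting a negative, test both untagged protein and a fusion carrying an N-terminal leader plus the Kir2.1 Golgi trafficking signal ahead of the tag.

The reason follows from I = N × q × r, where N counts surface molecules, q is charge moved per cycle and r is their average cycling rate. The question concerns the native protein's r, but a directly attached fluorescent protein or epitope may suppress activity. Surface fluorescence reports only on N. Hence the native C terminus must be tested.

Yet untagged protein with a small N also gives almost no current. To raise N, replace any predicted targeting peptide with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit followed by the first ten of Coccomyxa rhodopsin. After the candidate, place the trafficking signal, eYFP and the Kir2.1 ER export signal.

Since N also varies among oocyte batches, compare constructs within batches, beside a known pump. If all are silent, assay untagged protein independently. The design derives from essentially one protein, and whether the insert acts through spacing, trafficking or both is unknown.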